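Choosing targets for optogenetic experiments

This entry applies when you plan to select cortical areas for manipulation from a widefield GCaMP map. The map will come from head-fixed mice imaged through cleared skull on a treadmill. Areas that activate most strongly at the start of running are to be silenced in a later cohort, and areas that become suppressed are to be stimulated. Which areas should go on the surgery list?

1. Include two or three GFP-only mice in the mapping cohort. Calcium-insensitive GFP brightens quickly at running onset and then dims slowly through cleared skull, so ranking GCaMP alone could commit months of surgery to false targets.

2. Match preparation, expression pattern, optics and running behavior, so that the controls represent the artifact in your map.

3. Use glass windows in both groups where feasible. Glass largely removes the fast brightening, which helps in choosing areas to silence. The dimming persists and can still mislead your choice of areas to stimulate.

4. Process both groups identically, and plot regional onset averages before and after correction. This shows how much artifact survives into the ranking.

5. Set aside candidates whose early or late response is comparable to corrected GFP, since fluorescence alone cannot justify them. To recover them, first try a correction calibrated on GFP data, testing it on GFP mice excluded from the calibration.

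6. Schedule surgery for areas whose response clearly exceeds the GFP response in the relevant period.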